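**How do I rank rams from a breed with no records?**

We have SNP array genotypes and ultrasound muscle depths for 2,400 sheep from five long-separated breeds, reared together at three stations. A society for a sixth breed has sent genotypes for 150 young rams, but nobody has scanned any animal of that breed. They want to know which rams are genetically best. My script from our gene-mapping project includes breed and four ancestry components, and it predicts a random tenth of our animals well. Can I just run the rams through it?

**Best answer**

Take breed and the principal components (PCs) out of the fixed effects first. Keep structure correction for association tests, but for an unrecorded breed, start from genomic BLUP with only an intercept.

A breed term looks harmless because adding a constant cannot reorder your rams. However, it also changes the estimated marker effects, probably by discarding between-breed information about alleles that still segregate among those rams. Expect it usually to cost several hundredths of predictive correlation. Fixed PCs often do little, but their unshrunk slopes can extrapolate badly and occasionally cost a few tenths. Your random split hides both problems because every tested animal has its own breed in training.

1. Adjust muscle depth for station, sex and age, preserving genetic differences among breeds.
2. Build one genomic relationship matrix G for all six breeds.
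3. Fit y = μ + u + e, with Var(u) = Gσ² and only μ fixed. Rank the rams on their predicted genetic values, u.
4. Withhold each recorded breed in turn and correlate predictions with phenotypes inside it. Repeat with the breed term and with PCs. Compare mean accuracy and the worst loss, and switch only for consistent gains.
5. Subtract the leading PCs' contribution from G. If the rams have few remaining links to recorded animals, warn the society that the ranking is especially uncertain.

If you suspect that marker effects differ among breeds, multiply the marker cross-product XX′ elementwise by a Matérn correlation of distances between animals' leading PC coordinates. Estimate its scale and shape by REML from several starts. It can backfire, so require both a strong improvement in fit, such as a clearly lower BIC, and support from step 4. That rule is only provisional.

Results differ among labs, and penalties may be smaller for closer breeds, so let step 4 settle it for your sheep.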